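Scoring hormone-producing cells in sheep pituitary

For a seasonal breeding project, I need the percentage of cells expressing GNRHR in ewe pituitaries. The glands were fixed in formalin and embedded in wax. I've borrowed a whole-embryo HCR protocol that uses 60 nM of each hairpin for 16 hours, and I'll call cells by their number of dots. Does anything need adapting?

What stands out is 60 nM for 16 hours when individual dots decide the call. That combination can yield target-independent dots and raise your percentage. Wax-embedded tissue tends to autofluoresce, so keep the 16 hours for brightness and try each hairpin at 6 nM. The case for this rests on limited experience with other material, so verify it in sheep. Run 6, 20 and 60 nM on sections cut side by side, including probe-free duplicates, and settle on the least hairpin that doesn't lose known gonadotropes.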